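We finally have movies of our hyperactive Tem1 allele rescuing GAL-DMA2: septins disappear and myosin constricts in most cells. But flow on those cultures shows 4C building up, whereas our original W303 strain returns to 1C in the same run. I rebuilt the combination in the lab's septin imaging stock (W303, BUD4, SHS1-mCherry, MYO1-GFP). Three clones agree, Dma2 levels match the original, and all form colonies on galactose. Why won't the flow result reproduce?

My first suspect is BUD4. Standard W303 carries a frameshift that truncates Bud4, which stabilizes split septin rings. Hyperactive Tem1 restores septin clearance and growth in GAL-DMA2 cells with either allele, but with full-length Bud4, septation or separation can still fail, for unknown reasons. Attached cells that replicate again would read as 4C and still form colonies.

Next come the tags, since SHS1-mCherry or MYO1-GFP could be harmless alone but compromise division when Dma2 is high. Your three clones share these features, so their agreement doesn't clear any of them.

To find the cause, put BUD4 into the original untagged strain and the W303 bud4 allele into the imaging strain, then run all four together. Use the actual frameshift, because deleting BUD4 lets septins clear in GAL-DMA2 cells without any suppressor. For each BUD4 allele, include wild type, GAL-DMA2 alone and the Tem1 allele alone in flow and spot tests. If 4C follows BUD4, you have it. Otherwise, add each tag separately to the original and replace the offender, for example with tagged Cdc10. If neither is decisive, cross the strains and score segregants.

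Meanwhile, find out what the 4C events are. Repeat the induction with both strains, plus the imaging parent in case it clumps anyway. Fix an aliquot in formaldehyde, sonicate, and count cell bodies in 200 groups before and after Zymolyase (try 0.1 mg/ml 100T in 1 M sorbitol buffer for 30 minutes at 30°C).

- If chains fall apart, cytokinesis finished and wall separation failed. Check the septa with calcofluor, and try digesting before flow to recover the 1C peak.
- If they stay joined despite good digestion, the cytoplasm is probably still connected. Confirm with a plasma membrane marker, because Myo1 constriction doesn't prove closure.
- If you find large cells with single nuclei, check whether the uninduced culture lacks 1C. The stock may be diploid, in which case rebuild from a verified haploid.

Report septin clearance, constriction, division and growth separately for each BUD4 allele. Pair movies with flow from the same strain, which means also filming frameshift GAL-DMA2 cells with and without your Tem1 allele. Also look through your existing movies for cells rebudding while still attached, as the answer may already be there.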